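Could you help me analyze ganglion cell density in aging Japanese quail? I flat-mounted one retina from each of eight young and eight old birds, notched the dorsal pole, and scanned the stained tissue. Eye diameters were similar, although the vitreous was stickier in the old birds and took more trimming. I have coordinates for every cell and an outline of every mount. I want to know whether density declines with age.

Compare the birds only within the part of the retina that all sixteen mounts retain. Trimming removes sparsely populated margins, which raises cells per mount area and could conceal a decline in your old birds. Totals are no remedy, because trimming lowers them.

1. Mask the tissue at one scale, leaving out relief cuts.
2. Give each pixel a distance from the center of the optic nerve head and an angle from dorsal.
3. Close the cuts by sorting pixels into thin rings, ordering each ring by angle, dropping the cut gaps, and laying it out as a centered row. Cells travel with their pixels, while holes and folds stay as missing data.
4. Align all masks on the nerve head and take their intersection.
5. Divide each bird's count inside that intersection by its area, and compare ages using one value per bird.

Report whole-mount densities alongside these. Subtract each mount's area from the union of the masks to estimate whether old birds lost more tissue. Your conclusion will not cover the excluded margins.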